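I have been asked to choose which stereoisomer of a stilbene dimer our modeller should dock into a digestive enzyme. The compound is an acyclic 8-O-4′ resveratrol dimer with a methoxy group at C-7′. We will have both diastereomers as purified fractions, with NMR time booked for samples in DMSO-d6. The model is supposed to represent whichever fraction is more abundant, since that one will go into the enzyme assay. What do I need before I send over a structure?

Everything downstream depends on whether the major fraction is threo or erythro. My reflex would be to call the one with the larger H-7′/H-8′ coupling threo, but in DMSO-d6 both forms of these dimers come out at about 6–7 Hz. Threo methyl ethers run only about half a hertz higher, which is too slim a margin to build a model on. ROE correlations can be alike for the two as well.

First, I need some of the minor fraction, even though nobody wants to dock it. The assignment comes from a comparison, and one isomer alone would leave it provisional.

Second, I will record both carbon spectra in DMSO-d6, keeping concentration, temperature, settings and referencing the same. This deserves the most care, as an offset between spectra can be as big as the difference I am after. For that reason I will not use a threshold value, and I will consult published shifts only if the solvent matches.

Third, I will find C-7′ and C-8′ by HSQC and HMBC. In a methyl ether, C-7′ is the more downfield of the two.

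Fourth, I will compare the fractions carbon by carbon. I expect a gap of around 0.5 ppm at C-7′ and a clearer one of around 1 ppm at C-8′. Going by earlier published assignments, I will take the fraction with both signals further downfield as threo.

Fifth, I will repeat both proton spectra in acetone-d6 and measure the H-8′ doublets. That solvent gives the resveratrol-derived alcohols a threo coupling about 1 Hz above erythro. My ethers might show no such gap, but looking costs little.

If my threo candidate has the larger coupling there, I will send the modeller the relative configuration assigned to the major fraction. If the values tie or reverse, I will have both diastereomers docked while I pursue an authentic sample or a crystal structure.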